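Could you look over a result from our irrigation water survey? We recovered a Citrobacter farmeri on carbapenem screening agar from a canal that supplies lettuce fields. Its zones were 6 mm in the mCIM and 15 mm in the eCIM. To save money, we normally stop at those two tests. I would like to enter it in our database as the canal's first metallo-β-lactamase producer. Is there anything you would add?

Enter the zones, but mark carbapenemase and enzyme class as unconfirmed. The mCIM packs in hundreds of times more cells per milliliter than an MIC test, enough for a weak chromosomal serine enzyme to exhaust the disk. EDTA may then enlarge the zone by holding back the bacteria themselves. The limited evidence concerns SED-1 in Citrobacter sedlakii, so you will have to check whether it applies to your species.

1. Measure carbapenem and ceftazidime-avibactam MICs at the standard inoculum, and run carbapenemase PCR. Resistance together with a metallo-β-lactamase gene justifies your entry.
2. Otherwise, repeat the mCIM using imipenem with and without relebactam, including a known serine producer and a known metalloenzyme producer. A zone restored by relebactam points to a serine enzyme. Do this even if everything in step 1 looks reassuring, because IMP-27 can escape PCR and leave MICs low, including that of ceftazidime-avibactam.
3. Sequence the isolate if it remains unresolved, searching for IMP variants, GES and IMI.

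Handle it as a possible producer until the inhibitor or sequencing results are in.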